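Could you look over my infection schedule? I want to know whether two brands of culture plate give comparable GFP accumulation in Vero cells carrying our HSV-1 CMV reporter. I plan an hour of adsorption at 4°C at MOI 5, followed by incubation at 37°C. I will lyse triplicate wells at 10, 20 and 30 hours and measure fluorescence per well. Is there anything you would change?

Your infection conditions suit the question. The timing issue to consider with this virus is that cells admitted together still begin glowing across a window of over three hours. If you were collecting every quarter hour during that window, each lysate would combine cells that had started with cells that had not. I would then suggest 39°C and MOI 20 for your reporter and cell line.

Your collections begin at ten hours and are ten hours apart. The scatter in starting times is small on that scale, and you are measuring accumulated protein well after it first appears.

Seed both plate types at equal density and infect them from one diluted stock. After adsorption, warm them together and keep them in the same incubator. Include uninfected wells of each brand at every harvest for background subtraction. Use equal lysis volumes, read all lysates in one type of assay plate, and compare brands within each time point, repeating on independent days. Keep MOI 5 and 37°C, and run the schedule you proposed.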